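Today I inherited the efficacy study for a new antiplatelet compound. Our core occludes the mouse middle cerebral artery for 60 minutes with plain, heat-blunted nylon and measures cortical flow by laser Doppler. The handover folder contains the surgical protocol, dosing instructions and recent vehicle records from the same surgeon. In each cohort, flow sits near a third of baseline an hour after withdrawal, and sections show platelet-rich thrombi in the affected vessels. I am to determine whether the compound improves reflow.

My first question is whether the controls leave anything for an antiplatelet drug to improve. Trouble arises when nylon acts only as a removable plug and most of the flow comes back by itself. A real benefit can then go unseen, and coating the filament with collagen is a way to encourage thrombosis that persists.

The vehicle records settle that question. Roughly two-thirds of baseline flow is still missing, the deficit repeats across cohorts, and the histology shows platelet thrombi. There is already a suitable target and plenty of room for improvement, so I will keep the plain filaments.

I will use the existing variance to choose group sizes, randomize mice to compound or concurrent vehicle, and keep the surgeon blinded. Flow will be 100 × signal / preocclusion baseline, with a fall below 20% required for inclusion. I will compare the groups over the hour following withdrawal. Failed occlusions and perforations come out of the analysis, while low reflow alone does not. At 48 hours, I will see whether neurological scores and swelling-corrected infarct volumes agree with the flow result.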